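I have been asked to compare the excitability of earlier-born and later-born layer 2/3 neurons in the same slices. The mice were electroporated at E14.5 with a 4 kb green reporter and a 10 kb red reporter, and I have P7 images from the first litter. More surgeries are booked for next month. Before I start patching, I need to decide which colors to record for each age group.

My first thought is that red starts with fewer copies, dilutes away, and marks the older cells. That would reverse my conclusion. Big plasmids seem to stall near the ventricle, entering progenitors of younger, superficial neurons, while small ones also reach older cells that settle deeper. I should treat green-only cells as enriched for earlier births and double-labeled cells as enriched for later births.

I would match mobility if I wanted co-expression, but here I will keep the length difference. I will check supercoiling on an uncut gel and keep the tubes cold. Green at 1 µg/µL and red at 2.5 µg/µL gives equal molarity under the ceiling of about 4 µg/µL.

I expect mean depths only tens of micrometers apart, so color cannot date an individual neuron. The effect also rests on little data. I will first compare distances from the pia within each brain, including an equal-length pair and a color swap to test for dimness. If the offset holds, I will compare excitability within animals and count each animal once.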